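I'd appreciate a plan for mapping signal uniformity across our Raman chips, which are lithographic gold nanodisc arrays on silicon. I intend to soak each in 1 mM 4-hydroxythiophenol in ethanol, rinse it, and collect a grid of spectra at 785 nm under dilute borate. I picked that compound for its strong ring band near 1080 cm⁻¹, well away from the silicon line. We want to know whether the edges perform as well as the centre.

The usual approach is to choose the thiophenol with the most convenient band, and its flaw is that it ignores what coating does to a suspension. With 60 nm citrate gold in dilute borate, about 4 µM hydroxy or amino thiophenol precipitates the whole batch. Your discs, however, are fixed to silicon and cannot move together, so that flaw does not touch this experiment. Choosing by spectrum is correct here.

Soak the clean chips for the same length of time, rinse them well with ethanol to remove unbound thiol, and mount them under the buffer. Set the laser power low enough that repeated spectra from one spot agree. Collect the grid with constant settings, keeping the surface in focus so that a tilted chip does not pass for a weak edge. Subtract the baseline, integrate the ring band, and compare its mean and spread between edge and centre on each chip.

Go ahead with 4-hydroxythiophenol on all of them.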